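Dear colleague,

Read hastily, a certain yeast cross says that a cell-cycle mutation makes finishing mitosis harder. But that result reportedly depends on a detection tag, and the untagged mutant actually eases the difficulty. Why remains unknown, and the tag may matter only on the mutant.

Light-driven pumps offer a similar trap. Expressed in frog eggs with a fluorescent protein directly on its tail, a perfectly good pump can give no current. In both stories, something added for detection changes the answer.

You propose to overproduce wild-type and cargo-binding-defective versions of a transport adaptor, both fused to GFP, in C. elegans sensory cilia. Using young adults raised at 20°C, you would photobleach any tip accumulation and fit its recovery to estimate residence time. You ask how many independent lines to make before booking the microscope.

Each line would contain the same pairing of label and mutation. A label brings its own surfaces, and their effects may emerge only once something else is altered. Your binding defect corresponds to the yeast mutation, and GFP to its tag. Whereas the pump loses a signal, you could acquire one, as an overproduced ciliate kinase mutant does, possibly through GFP self-association. I only suspect this in worms, but your residence time might measure tag stickiness.

Divide your lines among four constructs, starting with perhaps three each. A tag can cause mutant-only accumulation that no number of GFP lines, expression matches or wild-type comparisons will unmask. Since bleaching needs fluorescence, replace the tag instead of removing it: fuse both alleles to unrelated, monomeric mCherry, preserving promoter, linker and position. Check wild-type rescue, compare tip enrichment at similar expression, and book the bleaching sessions once accumulation holds with both tags.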